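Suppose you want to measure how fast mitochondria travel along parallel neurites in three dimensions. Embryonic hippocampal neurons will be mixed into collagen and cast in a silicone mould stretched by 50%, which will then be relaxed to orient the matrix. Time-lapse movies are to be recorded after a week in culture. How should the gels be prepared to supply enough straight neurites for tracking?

Transport measurements need neurons that last the week, so the decisive choice is when to relax the mould. Letting the collagen set first seems natural. At this stretch, however, release after 30 minutes at room temperature leaves few neurons by day 3, although most stain as live at two hours. Whether the release or the wait kills them is unsettled.

Load the ice-cold mixture and relax the mould after about five minutes at room temperature, while the collagen is partly liquid. This reorients the newly formed short fibrils, aligns the neurites and preserves survival. Complete gelation for 30 minutes at 37 °C, then add medium.

Because collagen preparations gel at different speeds, image labelled fibrils just before release and after setting. An absence of fibrils beforehand means release is too early, whereas long, buckled fibrils afterwards mean it was too late.

On day 3, run live/dead staining and a metabolic assay on spare gels, against an unstretched gel held for only five minutes. Use that result to decide whether the batch goes on to filming.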